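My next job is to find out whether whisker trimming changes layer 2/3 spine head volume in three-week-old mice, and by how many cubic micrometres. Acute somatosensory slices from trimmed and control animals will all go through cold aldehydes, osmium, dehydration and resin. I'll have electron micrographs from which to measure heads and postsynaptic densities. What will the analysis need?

The cubic micrometres need the most care. Heads prepared like this are some 20% narrower than high-pressure frozen heads, while density lengths look the same. A shared multiplier cancels from my trimmed-to-control ratio, though it isn't established that all heads change proportionally. It doesn't cancel from an absolute difference.

So I'll repeat the analysis with head diameters and lengths at ×1.22 and volumes at ×1.81, holding densities constant. If our interpretation survives, raw numbers will do.

If it doesn't, I need our own factor, given how findings vary from lab to lab. I'll split fresh tissue from several mice between fixation and freezing, measure blind, and compare medians within each animal. With a consistent shift, I'll find the area multiplier k that minimizes χ² between the distributions and multiply volumes by (√k)³.

That only puts my numbers on the frozen scale. Fixed heads might be shrunken, or frozen ones swollen. For any claim resting on absolute size, I'll print the raw and converted differences side by side.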